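A β-galactosidase fusion is meant to tell you how active a bacterial promoter is. I read that under oxidants it can understate induction, probably because they inactivate the enzyme or hamper its synthesis. A strong but harsh inducer may then rank below a gentle one.

Ethidium exclusion has a similar weakness. Lost fluorescence is supposed to show a polymer packaging DNA, but some polymers dim the dye by themselves and get too much credit. My note on both is that the agent being tested has a second route to the readout.

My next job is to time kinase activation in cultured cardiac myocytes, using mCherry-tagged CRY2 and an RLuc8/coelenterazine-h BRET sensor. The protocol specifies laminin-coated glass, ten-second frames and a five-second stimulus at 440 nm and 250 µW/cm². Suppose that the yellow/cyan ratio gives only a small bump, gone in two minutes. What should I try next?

More light is tempting. But light is my oxidant or polymer, and it reaches the luciferase just as they reach the enzyme and dye. In HeLa cells, this sort of 440 nm exposure temporarily depresses RLuc8/coelenterazine-h emission and pushes the ratio up for as long as two minutes. Myocytes may behave likewise, in which case I could be optimizing an artifact. I will find out by repeating the stimulus on myocytes with sensor and substrate alone, where any bump cannot be CRY2's doing.

Changing colour should spare me a new readout or a subtraction. I will try 100 ms at 490 nm, filtered to exclude 440 nm, beginning around 55 µW/cm². I will settle on the smallest dose that reliably moves mCherry to the membrane, and require a flat sensor-only trace at that dose.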